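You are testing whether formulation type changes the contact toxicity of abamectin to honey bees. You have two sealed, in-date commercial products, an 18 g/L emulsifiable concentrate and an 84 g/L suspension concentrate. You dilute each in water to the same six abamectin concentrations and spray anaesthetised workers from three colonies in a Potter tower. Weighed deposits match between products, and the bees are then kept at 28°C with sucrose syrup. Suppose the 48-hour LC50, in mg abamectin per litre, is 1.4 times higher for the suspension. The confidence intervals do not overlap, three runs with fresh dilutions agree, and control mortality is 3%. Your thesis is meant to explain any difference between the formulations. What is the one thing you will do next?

The difference is 1.4-fold, which is modest, but three runs agree and the intervals are separate, so chance is an unlikely explanation. Control mortality of 3% argues against anaesthesia or handling, and both products were tested on the same colonies under the same conditions.

The LC50 is expressed in milligrams of abamectin, yet nothing in my procedure has measured abamectin. The concentrations come from the labels, and the balance responds to deposited liquid, which is almost entirely water. Matching weights therefore show equal spray delivery while leaving the amount of active ingredient unknown.

Serious degradation is unlikely in sealed, in-date products. However, manufacturing tolerances allow each to differ from its label, and one running ten percent high with the other ten percent low would give a ratio of about 1.2. Suspended particles could also settle in the bottle or be lost in the dilution vessel and tower reservoir. Fresh dilutions from the same bottles would repeat these errors faithfully, and the confidence intervals would not include them.

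Mortality also responds to anything toxic in the spray, and the emulsifiable concentrate contributes nearly five times as much product per milligram of abamectin. Still, abamectin is potent enough that the solvents should be heavily diluted, so I doubt they kill many bees themselves. They could more plausibly help it cross the cuticle. That would be a real formulation effect, but it predicts the same shift as simply delivering more abamectin, and a penetration experiment built on label concentrations would inherit the ambiguity.

I will next measure by HPLC the abamectin actually deposited by each product, spraying the same six dilutions onto glass collectors at the bees' position, and refit mortality against measured deposit. My one precaution is to confirm extraction recovery for both formulations. If the gap closes, delivered dose explains it, and if it persists, I have a difference in toxicity per unit deposited. I am confident this is the right next step, though unsure how much of the gap will survive.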